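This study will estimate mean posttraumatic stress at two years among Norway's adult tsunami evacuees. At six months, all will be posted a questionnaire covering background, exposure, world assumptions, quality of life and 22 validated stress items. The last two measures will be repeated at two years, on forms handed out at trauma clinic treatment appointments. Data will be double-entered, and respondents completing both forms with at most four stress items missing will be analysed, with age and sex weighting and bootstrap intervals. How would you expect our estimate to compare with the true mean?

The target is the mean among all adult evacuees, so each handling step needs checking for what else it does to the sample. Posting the first questionnaire reaches nearly everyone, but replying is voluntary. People little affected may see no reason to answer, while those with severe avoidance may not want to. These effects partly offset each other and could leave a moderate bias.

Handing out the second form at trauma clinic appointments does much more than deliver it. It restricts follow-up to people in treatment two years after the disaster, who are there largely because their symptoms persist. Those who recovered or never developed symptoms, probably the large majority, have no opportunity to respond. Requiring both forms then makes clinic attendance a condition of analysis. Treatment may lower scores, and some severely affected people never attend, but patients would have to be about as well as the average evacuee for the bias to vanish, which is implausible.

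The remaining steps cannot repair this. Double entry prevents typing errors, and allowing four missing items has little effect if scores are prorated. Weighting makes the patients resemble the population in age and sex, but they remain patients. Bootstrapping describes uncertainty around the clinic mean. As a rough illustration, if 10% attend and average 45 points while the rest average 18, the true mean is about 21 and the study reports about 45.

The estimate should therefore be substantially too high, with an interval that probably misses the true mean altogether. The two-year form should be posted to the whole cohort, or a random sample, regardless of treatment, with reminders and with six-month scores and exposure used to adjust for dropout. As planned, the result would describe only responding evacuees in treatment at two years.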